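Does a mutation keep its phenotype when it changes hosts? A drug-sensitive yeast from a histone mutant library can lose that sensitivity when the allele is remade elsewhere. Acquired mutations, background or gene dosage may be responsible. In general, a result from one stock can depend on features nobody meant to test.

**Exercise**

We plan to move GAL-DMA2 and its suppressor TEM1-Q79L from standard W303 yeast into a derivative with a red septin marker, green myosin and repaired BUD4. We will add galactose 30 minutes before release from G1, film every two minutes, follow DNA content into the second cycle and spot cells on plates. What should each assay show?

**Solution**

A phenotype is expected to survive a change of host, although the old host's defects may have helped produce it. TEM1-Q79L corresponds to the histone allele, and the imaging derivative to the new host. Here the influential difference is identifiable: standard W303 truncates the septin stabilizer Bud4. Restoring it weakens rescue, by an unknown mechanism, and we might wrongly decide that hyperactive Tem1 can never restore division.

Expect most suppressed cells to clear their septins and constrict, and expect colonies. Nevertheless, 4C cells will accumulate, indicating replication without separation. Clearance and growth return with either allele, but the 1C peak that marks division is restored only with the truncation.

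Keep both hosts, therefore. Build control, GAL-DMA2, TEM1-Q79L and double strains in each, with matched markers, and tabulate clearance, constriction, division and growth separately by BUD4 allele.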